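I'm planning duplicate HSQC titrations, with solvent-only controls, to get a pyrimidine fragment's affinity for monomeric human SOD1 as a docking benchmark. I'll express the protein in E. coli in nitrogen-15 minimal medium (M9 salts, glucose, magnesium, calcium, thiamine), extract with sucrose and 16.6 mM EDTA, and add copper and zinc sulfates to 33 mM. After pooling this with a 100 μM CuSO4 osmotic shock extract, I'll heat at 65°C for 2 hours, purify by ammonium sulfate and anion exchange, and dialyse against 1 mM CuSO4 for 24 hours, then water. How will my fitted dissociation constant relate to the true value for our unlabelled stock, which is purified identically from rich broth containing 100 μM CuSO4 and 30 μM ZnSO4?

A weakly binding fragment usually exchanges quickly, so each amide peak moves in proportion to the fraction of protein bound. Nitrogen-15 has a negligible effect on that equilibrium. What matters is whether the two preparations are in the same state, which for SOD1 depends largely on its metals, since zinc orders the loops around the active site.

Your M9 has no added copper or zinc, so the labelled protein may leave the cells less fully metallated than the broth-grown stock. For that to alter the affinity, however, the difference would have to survive purification. Your 33 mM metal addition exceeds the 16.6 mM EDTA, which preferentially takes copper, leaving millimolar zinc available to far less protein. Two hours of heating gives ample opportunity to fill empty sites and tends to remove poorly folded protein. Both batches then receive the same copper dialysis, so they should finish in the same state.

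Your fitted dissociation constant should therefore match the unlabelled stock's value within experimental error, at the same buffer, pH, temperature and cosolvent concentration. Subtract the solvent-only shifts and fit several responding peaks together with the quadratic binding equation, taking the fragment to several times the dissociation constant if solubility allows. Cu(II) will broaden amides close to the copper, so use those that remain well resolved. You can use the resulting value, with its uncertainty, as your docking benchmark.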